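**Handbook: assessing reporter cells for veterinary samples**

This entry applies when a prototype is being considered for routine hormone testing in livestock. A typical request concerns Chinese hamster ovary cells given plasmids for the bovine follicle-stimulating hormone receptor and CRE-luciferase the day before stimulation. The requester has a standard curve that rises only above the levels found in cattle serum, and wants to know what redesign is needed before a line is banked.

A verdict based on that curve could trigger a needless redesign, because transient co-transfection can inflate EC50 more than a hundredfold.

1. **Do not rely on plasmid titration.** It leaves the cell-to-cell differences in copy number that probably cause the distortion.
2. **Integrate at least the receptor.** Use a selectable Sleeping Beauty transposon plus transposase. This step matters most, as it can recover most of the sensitivity without cloning.
3. **Select for about ten days.** Use a dose that kills untransfected hamster cells, since antibiotic tolerance varies by line.
4. **Measure the pool's EC50.** Supply the reporter, then apply vehicle and a hormone series reaching both plateaus, in triplicate, for about 24 hours. Include matched transient and receptor-free cells, because the shift is poorly documented across hosts and receptors.
5. **Test the working range.** Require graded signals above the vehicle mean plus three standard deviations, since EC50 alone does not establish detection.
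6. **Screen clones before amplifying.** Extra circuitry is warranted only if stable cells fall short.
7. **Validate before banking.** Antagonist, cattle serum and passage tests reveal nonspecific signal, interference and drift.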